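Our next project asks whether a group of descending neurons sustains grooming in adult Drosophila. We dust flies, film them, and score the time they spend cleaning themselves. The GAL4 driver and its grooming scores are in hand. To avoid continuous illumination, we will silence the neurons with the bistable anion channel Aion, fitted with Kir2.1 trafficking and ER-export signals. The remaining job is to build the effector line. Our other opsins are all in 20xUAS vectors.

Build this line in a 5xUAS backbone such as pUAST-attB. With these signals, 20xUAS Aion can impair behavior before activation, making the neurons' contribution look too small.

1. Score retinal-fed, unlit driver-plus-Aion flies beside driver-only and effector-only controls. A significant light effect cannot replace this comparison, because impaired flies can still respond.
2. If the baseline differs, exclude stray light, apply 595 nm closing light, and retest, since Aion integrates dim light over minutes. If the deficit persists, lower expression.
3. Score grooming before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. This tests both inhibition and recovery.
4. Run GtACR1 or Kir2.1 under the same driver to learn how much inhibition to expect.
5. Keep the lowest expression giving a normal baseline, adequate inhibition, and recovery. Add UAS copies only if inhibition stays weak despite sufficient retinal and light. Keep the landing site constant, because it affects expression, and repeat step 1.

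Support for 5xUAS comes from one larval neuron type, so adults need all these checks.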